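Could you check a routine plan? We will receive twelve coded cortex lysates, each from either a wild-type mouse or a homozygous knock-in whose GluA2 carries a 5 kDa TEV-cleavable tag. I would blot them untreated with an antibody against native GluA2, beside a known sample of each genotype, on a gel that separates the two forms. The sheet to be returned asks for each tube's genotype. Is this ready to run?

Yes, although setting a modified protein beside its unmodified form usually makes me pause, since the two need not be detected equally. This tag can smear GluA2 and make normal abundance look reduced. If you wanted amounts, you would run both genotypes with and without protease and use the cleaved lanes.

That error needs a conclusion drawn from band intensity, however, and yours comes from position. The tagged receptor may well look faint or split, but it still runs differently from wild type, so its identity is unaffected.

Run the lysates untreated, as planned. Put both references on the same gel, expose until every lane is readable, and assign each tube to the reference whose migration it matches.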